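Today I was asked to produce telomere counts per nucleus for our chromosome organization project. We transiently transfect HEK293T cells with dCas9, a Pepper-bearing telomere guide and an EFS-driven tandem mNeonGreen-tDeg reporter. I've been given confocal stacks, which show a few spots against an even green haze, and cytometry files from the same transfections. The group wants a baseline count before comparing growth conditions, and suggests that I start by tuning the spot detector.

My counts depend on unbound reporter disappearing. If it lingers, faint telomeres vanish into the haze, and detector settings won't reliably recover them. The reporter is dark only within an expression window, which EFS can overshoot, apparently by making protein faster than it is degraded. So expression comes first.

I'll build UbC and miniCMV versions, with UbC as my favourite. I'll test them beside EFS, with and without circular Pepper, at our imaging time and with comparable aptamer expression.

From cytometry, I'll calculate mean fluorescence with Pepper divided by mean fluorescence without, noting any autofluorescence subtraction because it enlarges the ratio. I expect around tenfold with UbC, sixfold with the weaker miniCMV and twofold with EFS, whose control will probably glow. I want the highest ratio that leaves the control nearly dark and the signal usable. If we're stuck with EFS, I can try less DNA, without assuming it will work.

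Next I'll check the degron against an untagged reporter driven by the same promoter. It should lower fluorescence by roughly 90%, with partial recovery when MG132 inhibits the proteasome. If a correctly assembled reporter still glows, I'll compare transcripts by qRT-PCR and step down in promoter strength.

Should the spots then be too faint, I'll make each molecule brighter. Twelve-unit split GFP under miniCMV can give about three times the contrast of four tandem proteins. Since telomeres are nuclear, I'll also add an N-terminal nuclear localization signal, which should preserve switching and may reveal about half again as many foci.

The promoter figures rest on little evidence, from four-copy mNeonGreen at 24 hours, and overload hasn't been measured directly. I'll confirm the choice with our actual guide, and recheck if we change the reporter, timing or cells, or make a stable line. Then I can tune the detector and count.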